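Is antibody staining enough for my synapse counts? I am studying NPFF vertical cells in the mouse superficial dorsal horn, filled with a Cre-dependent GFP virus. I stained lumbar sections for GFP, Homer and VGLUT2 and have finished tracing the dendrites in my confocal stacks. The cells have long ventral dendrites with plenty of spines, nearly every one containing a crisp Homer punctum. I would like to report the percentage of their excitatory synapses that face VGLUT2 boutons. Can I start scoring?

Best answer: Yes, use the stacks you have. Homer misleads when a cell type's own synapses stain faintly, as happens on dorsal horn GRPR neurons, whose spines often look empty despite bright puncta nearby. Those cells need Cre-dependent viral PSD95-tagRFP alongside the fill. You already see crisp puncta in nearly every spine of your NPFF cells, so Homer is a reasonable marker for them. Hide the VGLUT2 channel, mark Homer puncta within the filled spines and shafts, then restore VGLUT2. Divide the apposed puncta by all those marked and multiply by 100.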